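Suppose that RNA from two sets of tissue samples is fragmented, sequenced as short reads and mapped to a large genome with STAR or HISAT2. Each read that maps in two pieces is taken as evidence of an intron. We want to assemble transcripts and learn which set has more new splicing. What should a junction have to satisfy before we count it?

Large genomes contain neighboring, similar repeats, and these aligners report false introns between them. Probably, a slightly mismatched unspliced read scores better divided between two copies. Every sample shares those copies, so false junctions can recur, bear canonical motifs and get annotated. Libraries still differ: in human cortex, rRNA depletion gives five to eight times the suspect share of poly(A) selection. It follows that we must test the flanks. EASTR compares 100-base windows at both splice sites, counts their genomic copies and removes suspect alignments. Run it before assembly, inspecting one sample per group first in other systems, and compare the filtered counts.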